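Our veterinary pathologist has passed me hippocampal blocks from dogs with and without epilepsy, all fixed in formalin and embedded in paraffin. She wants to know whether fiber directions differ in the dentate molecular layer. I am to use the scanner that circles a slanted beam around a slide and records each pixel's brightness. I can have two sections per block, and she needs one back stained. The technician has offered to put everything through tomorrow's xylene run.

The molecular layer is gray matter, and that settles the order of work. I have to scan before the xylene run. It is tempting to treat wax as background, but it probably supplies much of the refractive index contrast around fine fibers. Without it I could get a convincing fimbria and mere noise in the dentate, which I might misread as damage. Staining would repair that only partly.

I will ask for adjacent 5 µm sections, dried without melting the wax and otherwise untreated. Both groups must be at this same stage. After cleaning the glass, I will set the exposure on the paraffin section to avoid saturation and keep it fixed for 24 images, 15° apart, lit at about 45°. Each image gets divided by its blurred, normalized diffuser counterpart. Peaks about 180° apart then give (φ₁ + φ₂)/2, modulo 180°.

There is little evidence behind this advantage, so I want matching dentate patterns in both sections before releasing one for staining. I will also tell her that oriented structures need not be axons.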